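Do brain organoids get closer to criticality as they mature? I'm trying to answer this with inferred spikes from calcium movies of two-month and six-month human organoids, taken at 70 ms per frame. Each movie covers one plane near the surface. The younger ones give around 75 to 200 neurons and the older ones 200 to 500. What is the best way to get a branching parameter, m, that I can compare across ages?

Give every organoid the same, adequately large number of neurons. Your movies pool spikes from a fixed sample of cells into long frames, which breaks multistep regression's usual tolerance of subsampling. Expect serious underestimates below about 100 neurons, so higher cell yield could pass for maturation.

Chart m against sample size using many random selections from each organoid. With ages masked, find where the charts flatten, tentatively 125 cells or more, and average many selections at that one size. List organoids that fall short by age and leave them out. This precaution is untested, so check that other sizes agree.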